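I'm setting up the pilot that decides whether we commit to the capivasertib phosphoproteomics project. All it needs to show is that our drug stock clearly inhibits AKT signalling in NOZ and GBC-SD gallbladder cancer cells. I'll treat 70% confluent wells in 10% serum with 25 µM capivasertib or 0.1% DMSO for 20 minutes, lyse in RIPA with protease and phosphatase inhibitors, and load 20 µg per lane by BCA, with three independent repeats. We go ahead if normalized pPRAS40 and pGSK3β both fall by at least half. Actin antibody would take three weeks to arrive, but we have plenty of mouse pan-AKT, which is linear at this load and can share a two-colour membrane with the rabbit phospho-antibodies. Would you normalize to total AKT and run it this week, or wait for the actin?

My hesitation is that AKT is the drug's own target, so I need to know whether treatment could move the denominator. Capivasertib competes with ATP, and it also promotes AKT hyperphosphorylation at Thr308 and Ser473. That would make phospho-AKT misleading, but twenty minutes is very short for the amount of AKT protein to change appreciably. Inhibited AKT can accumulate at membranes, but RIPA solubilizes that pool, so I shouldn't lose it in the pellet.

My phosphatase inhibitors will preserve the extra phosphorylation, so could it alter pan-AKT detection? A slight mobility shift won't matter if I quantify the whole band. If the epitope lies near Ser473, binding might weaken, but that would raise the treated ratios and understate inhibition, so it wouldn't pass a dead stock. With equal loading by BCA, a substantial effect would also be visible as consistently weaker AKT bands in the treated lanes.

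On the membrane, AKT runs near 60 kDa, clear of GSK3β at about 46 and PRAS40 at about 40, and it is in the other colour channel and linear at this load. Actin, at about 42 kDa, would sit among my readouts and could well saturate at 20 µg. Neither normalizer reports total substrate, but those proteins are also unlikely to halve in twenty minutes.

Serum activates other kinases, including RSK, that can phosphorylate GSK3β at Ser9, so that signal might fall less than pPRAS40. However, serum also supplies the AKT activity I need to see inhibited, and actin would do nothing about any residual phosphorylation. The DMSO is low and controlled for. At 25 µM the drug may inhibit related kinases, which matters for choosing the phosphoproteomics dose, but this pilot only asks whether the stock suppresses AKT signalling.

I'm confident that waiting three weeks would not improve this decision. I'll normalize to total AKT and run it this week as planned.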